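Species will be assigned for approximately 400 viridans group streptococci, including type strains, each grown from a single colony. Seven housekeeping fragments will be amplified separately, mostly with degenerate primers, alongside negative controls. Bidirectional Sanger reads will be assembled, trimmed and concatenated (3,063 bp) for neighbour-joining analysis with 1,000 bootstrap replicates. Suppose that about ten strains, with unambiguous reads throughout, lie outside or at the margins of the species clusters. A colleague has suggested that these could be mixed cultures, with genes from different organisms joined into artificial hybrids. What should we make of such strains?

The colleague's mechanism is possible in principle. Each locus is amplified separately, so degenerate primers could favour one organism at one locus and another at the next, producing a concatenated sequence that belongs to neither.

It would, however, require an unusual combination of events. A mixture must first survive single-colony isolation. One template must then dominate at every locus, keeping the other below the rough Sanger detection limit of 10–20%, with dominance reversing between loci. Related streptococci differ at many positions in these fragments, and the primers are designed to amplify across the group, so a real mixture should give double peaks in at least some of the seven products. Clean reads on both strands throughout make this an unlikely explanation for one strain, and much less likely for ten. A swapped tube or misfiled sequence could create a clean hybrid, but should affect only occasional strains and is easily checked at the discordant locus.

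Biology offers a more economical explanation. Many viridans streptococci are naturally transformable and exchange housekeeping sequences with their neighbours, while species such as S. mitis are very diverse. Ten awkward placements among 400 strains, or 2.5%, is unsurprising. Separate gene trees will help distinguish the possibilities. A strain with most alleles from one species and one or two from another is probably a recombinant, whereas consistent divergence across loci suggests a poorly sampled lineage or an additional species.

These strains should therefore be retained as most likely genuine recombinant or divergent organisms. Marginal strains can be assigned where most loci and the bootstrap support agree, and those outside the clusters should remain unassigned. Repurification and resequencing of a discordant locus, or genome sequencing, is appropriate before proposing a new species, but the evidence gives no reason to discard them as mixed cultures.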